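Can a test be identical for subjects that spent yesterday differently? Mice that watch others learn to fear a tone then acquire that fear more readily themselves. Housing them alone beforehand weakens their learning, for unknown reasons, even with the same training.

Similarly, a probiotic E. coli strain can die in serum after growth in rich broth, yet multiply in it after growth in minimal medium. That mechanism is also unknown. In each case, preparation persists into the result.

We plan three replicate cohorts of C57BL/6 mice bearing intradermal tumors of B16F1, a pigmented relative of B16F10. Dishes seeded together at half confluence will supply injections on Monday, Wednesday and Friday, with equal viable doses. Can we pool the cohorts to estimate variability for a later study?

The parts correspond as follows.

- Time in the dish matches housing or growth medium.
- Injection matches training or serum exposure.
- Tumor size matches learning or survival.

Later cohorts will receive more crowded cells. If these grow worse, pooling will disguise a systematic decline as random variation.

In B16F10, black pellets mark overgrown, dendritic cells that form tumors less well than gray-to-white ones, despite good viability. For B16F1 this is only a suspicion. Stagger the seeding so that every passage stays below 80% confluence. Pilot sparse against crowded cultures from one stock, recording pellet color and tumor size. If darkening predicts poorer tumors, replace blackened cultures with fresh thaws before running cohorts to pool.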